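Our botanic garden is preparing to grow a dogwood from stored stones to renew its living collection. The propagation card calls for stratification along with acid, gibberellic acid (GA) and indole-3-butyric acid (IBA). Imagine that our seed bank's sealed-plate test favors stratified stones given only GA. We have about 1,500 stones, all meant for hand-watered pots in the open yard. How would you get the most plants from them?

Hold back most of the stones until you have compared GA alone with the card's whole recipe in the yard. A plate test tells you what germinates on plates. In stony seed, the best treatment there can lose badly in watered, draining pots to a combination that looked worse indoors. I can't say whether your dogwood will, and finding out will itself give you plants.

Take about 560 stones from this accession and stratify them all as usual. Divide them among no chemical treatment, GA, acid plus GA, and acid plus GA plus IBA, at the card's doses. Acid comes before either hormone, and any powder goes on after soaking. Start half of each group, about 70 stones, on plates and the other half in yard pots on the same day. Water normally and count for at least two months, continuing until emergence levels off.

IBA can go if acid plus GA keeps pace with the whole recipe in pots. Both extras can go if GA alone does. Give the remaining stones the simplest treatment that matches the best result in the yard.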